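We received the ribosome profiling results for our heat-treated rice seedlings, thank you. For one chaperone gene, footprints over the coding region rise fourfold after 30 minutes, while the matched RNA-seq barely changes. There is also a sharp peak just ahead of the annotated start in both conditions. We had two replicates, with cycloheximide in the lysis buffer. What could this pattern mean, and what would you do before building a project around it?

Your best working explanation is that heat increases translation of existing mRNA. The upstream peak could mark a uORF, possibly with a non-AUG start, or an N-terminal extension, but its presence in both conditions does not establish a regulatory role. It could also be ordinary initiation misassigned by a wrong offset, or a protected fragment unrelated to ribosomes. Cycloheximide in lysis buffer is less worrying than pretreatment.

I would start with the existing data:

- Calibrate P-site offsets, since footprint 5' ends normally lie about 12 nucleotides before the codon being read. Then check the peak's read lengths and frame.
- Confirm the increase in each replicate using uniquely mapped reads, as chaperones have close paralogues.
- Check that footprints rise along the whole coding region, because heat can stall ribosomes early in elongation.
- Inspect normalisation and transcript starts. A gene that merely escapes global repression can look induced, and isoforms can switch without changing total RNA.

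If it holds up, run three or four fresh replicates with polysome RT-qPCR and a spike-in, and measure protein over two hours. Then test the leader in a luciferase reporter, with and without the candidate upstream start, normalising to reporter RNA and a control leader. Avoid firefly luciferase, which heat inactivates. I would commit once both the endogenous response and the leader effect reproduce.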